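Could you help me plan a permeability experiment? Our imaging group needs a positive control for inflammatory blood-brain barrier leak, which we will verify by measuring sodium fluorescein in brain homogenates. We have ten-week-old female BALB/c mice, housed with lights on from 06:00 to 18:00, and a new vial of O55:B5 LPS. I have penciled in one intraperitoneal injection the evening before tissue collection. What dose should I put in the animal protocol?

Your schedule allows only one injection, so your only way to strengthen the signal would be a bigger dose. In C57BL/6 males, that can take you from hardly any leak at 3 mg/kg to deaths at 5 mg/kg. Repeating a smaller dose can give dependable leak with very few losses, although the reason is untested.

I would add a day and proceed as follows.

1. Inject 2 mg/kg intraperitoneally at 19:00 under red light, giving controls vehicle.
2. Give the same amount at 19:00 the next evening, monitoring weight and humane endpoints throughout.
3. Wait 24 hours, then inject 100 µL of 100 mg/mL fluorescein subcutaneously.
4. After 45 minutes, anesthetize, collect serum and perfuse. Divide dye per gram of brain by dye per microliter of serum.

This schedule comes from young C57BL/6 males, and even there, results differ among labs. You are changing both strain and sex, so verify in a few animals that it is tolerated and raises uptake above vehicle before calling it a positive control.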